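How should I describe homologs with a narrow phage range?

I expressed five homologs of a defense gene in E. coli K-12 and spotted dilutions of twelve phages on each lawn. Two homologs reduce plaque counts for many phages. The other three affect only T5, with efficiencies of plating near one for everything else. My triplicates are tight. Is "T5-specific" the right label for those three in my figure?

So far you can only write "no reduction in plating efficiency" for the other phages. A homolog can cut progeny per infection severalfold while every plaque still appears, and tight triplicates simply repeat that bias. In liquid, the loss compounds over successive cycles into a measurable titer difference, so test the whole grid that way.

Use equally dense, identically induced exponential cultures, including empty vector, and confirm that they grow equally fast. Add 0.001 to 0.01 phage per cell, and dose cell-free medium for the input. Shake for roughly three hours, sampling after the control has amplified at least a hundredfold but before it levels off. Remove the cells and titer on one defense-free host.

R is final titer divided by input titer, and log protection is log10(control R / homolog R). Give its mean and uncertainty over at least three biological replicates, next to plating. Reproducible protection against another phage rules out "T5-specific."

Support for liquid's advantage comes from just one defense family, so keep both assays to see how yours behaves.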